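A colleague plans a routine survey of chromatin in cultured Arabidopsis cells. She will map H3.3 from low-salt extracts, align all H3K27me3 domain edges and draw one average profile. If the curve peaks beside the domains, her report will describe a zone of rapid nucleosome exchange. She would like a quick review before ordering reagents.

The mapping is suitable for locating H3.3, but the proposed conclusion needs different evidence. How much H3.3 sits at a position depends on how it leaves as well as how it arrives.

The shortcut fails in Drosophila S2 cells. At boundaries bound by dCTCF, and at several other classes, averaged low-salt H3.3 is high precisely where metabolic labeling of new histones is lower than in neighboring chromatin. At GAGA factor sites, the two go up together. Whether plant boundaries show such a mismatch isn't established, so she should check her own system without presuming a dip.

If exchange matters to the report, a workable readout is metabolic labeling in the same Arabidopsis culture, presented with nucleosome density. She should split the edges according to the proteins bound within 1 kb, since one pooled curve can conceal opposite behaviors. She should then compare mean H3.3 and labeling over each group and its flanks, and infer no turnover from H3.3 where it rises without labeling.

I recommend proceeding with the survey and describing any peak as a zone of H3.3 enrichment.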